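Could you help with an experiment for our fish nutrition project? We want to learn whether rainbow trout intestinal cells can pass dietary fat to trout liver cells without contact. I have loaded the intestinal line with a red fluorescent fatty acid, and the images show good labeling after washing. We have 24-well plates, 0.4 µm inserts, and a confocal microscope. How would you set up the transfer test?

Use your inserts, but run unfiltered conditioned medium from the first day. You don't know the carrier, and the membrane could produce a false negative by retaining large vesicles or droplets. Evidence for this is thin and comes from other cells, so check it in yours.

Keep labeled, washed donors in dye-free medium for about 24 hours at their usual temperature. Centrifuge the medium at 300 × g for five minutes, retain any floating fat, and make sure no cells remain. Don't freeze or filter-sterilize it.

Give liver cells 500 µL per well, matching the inserts' donor-to-recipient ratio. Give other wells the final donor wash or the same medium filtered at 0.4 µm. Collect confocal stacks at 6 and 24 hours. After subtracting background, estimate the share removed by filtration as 1 − (filtered / unfiltered).

Uptake from unfiltered medium above the wash control answers your question, even with negative inserts. That mismatch would justify checking probe adsorption and imaging isolated particles. If inserts work too, some carriers are small. If neither works, try direct co-culture.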